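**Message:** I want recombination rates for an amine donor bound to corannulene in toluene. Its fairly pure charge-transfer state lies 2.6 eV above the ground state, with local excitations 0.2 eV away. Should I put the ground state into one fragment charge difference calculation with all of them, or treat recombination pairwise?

**Reply:** Going pairwise declares that only two states matter, and an undersized model folds what it omits into its output. Assuming that a protein droplet relaxes by one process, when a faster one also contributes, can likewise give far too short a relaxation time.

Your omitted local excitations probably contaminate the off-diagonal charge difference, which the formula multiplies by 2.6 eV. Recombination would then look too fast.

Neither the gap nor purity protects you: recombination couplings can be inflated 30- to 100-fold, against about threefold either way for separation. Treat the states together. Diagonalize the charge-difference matrix, rediagonalize the Hamiltonian within neutral and charge-transfer blocks, and add states until the couplings between blocks converge. Labs differ on this effect, so compare with your pairwise value.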